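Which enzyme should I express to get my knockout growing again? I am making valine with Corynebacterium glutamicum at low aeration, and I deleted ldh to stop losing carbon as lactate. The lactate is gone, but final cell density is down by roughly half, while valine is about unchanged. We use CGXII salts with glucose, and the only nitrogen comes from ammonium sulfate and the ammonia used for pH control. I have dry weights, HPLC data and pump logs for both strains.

The usual response is to assume a shortage of NAD+ and engineer another NADH sink, but that overlooks how much Δldh growth can depend on the medium. Yours lacks urea, and putting it back can bring growth close to the parent's.

Your pump delivers ammonia in response to acid, so removing lactate also cuts nitrogen dosing. Urea additionally releases CO2, which might help regenerate NAD+ through succinate formation. Ample residual ammonium therefore does not rule out a benefit.

Before cloning anything, run replicates of each strain with no urea and with 5 g/L, filter-sterilised, keeping the ammonium sulfate. Match stirring, airflow and volume, and connect acid in case the pH climbs early. Look for recovered growth and glucose uptake. The mechanism is unsettled and the evidence covers just one other product, so treat this as a test for valine.

Keep the knockout, too. Equal titre from half the cells means twice the product per biomass. Expect that lead to narrow if growth recovers, and decide on titre, yield and volumetric productivity in fed-batch, with both strains in the same medium.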